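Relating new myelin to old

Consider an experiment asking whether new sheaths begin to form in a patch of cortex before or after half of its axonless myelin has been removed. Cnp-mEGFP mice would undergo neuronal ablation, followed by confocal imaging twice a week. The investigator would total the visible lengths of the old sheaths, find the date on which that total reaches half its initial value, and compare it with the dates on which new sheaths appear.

The order of these events depends on what is counted as removed. Old sheaths do shorten, but they can also turn into bright pieces linked by dim membrane. If the confocal misses those links, the halfway date comes too early, and new growth that preceded it may seem to follow it.

Settle detection before the series begins. Reimage a few fragmented sheaths beside healthy ones with increased averaging or power. Look in single slices for thin strands that stand above neighboring background and keep to the sheath's path, which helps exclude blur and crossing processes. Failing that, two-photon imaging of the same sheaths may reveal more, and should be adopted if it adds meaningful length. Hold any settings that reveal links constant from baseline.

Count the links as surviving sheath and find when 100 × current length / baseline length reaches 50. Where gaps stay unresolved, calculate an early date from the summed lengths and a late date from the end-to-end spans. Classify new sheaths as earlier if they precede both dates, later if they follow both, and leave those in between unassigned.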